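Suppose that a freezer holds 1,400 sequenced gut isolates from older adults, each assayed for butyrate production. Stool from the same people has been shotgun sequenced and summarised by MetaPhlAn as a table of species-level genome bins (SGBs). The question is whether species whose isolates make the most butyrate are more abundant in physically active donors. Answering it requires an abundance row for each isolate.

Let A(g) be genome g's nearest SGB by average nucleotide identity (ANI), accepted above 94% identity and 30% aligned fraction. Sequencing turns that genome into reads, R(g), and the profiler turns marker matches into a label, P(R(g)). The organism's abundance is therefore filed under P(R(g)).

Looking up A(g) assumes that A(g) = P(R(g)). A shared database cannot guarantee this, because one side uses whole genomes and the other uses selected genes. Close relatives tend to share markers, so the equality can fail throughout a bin, however strong its ANI matches.

We can, however, compute the right-hand side. Simulate tenfold coverage at the stool read length for a few random genomes from every bin, and profile each with the original version, database and settings. Keep A where the labels agree. Where all tested members give one alternative, assign it to the whole bin. Where they vary, profile every member and decide individually.

Since P does not depend on A, it also labels genomes that fail the ANI cutoffs. Exclude those with neither label, then join on the profiler's exact identifiers.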